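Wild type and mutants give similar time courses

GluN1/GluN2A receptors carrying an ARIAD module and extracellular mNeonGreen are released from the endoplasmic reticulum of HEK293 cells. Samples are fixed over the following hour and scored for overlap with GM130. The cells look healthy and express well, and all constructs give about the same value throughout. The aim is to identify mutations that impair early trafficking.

Switch to surface staining 60 minutes after adding 1 µM ligand. Label fixed, unpermeabilized cells with anti-mNeonGreen, divide each cell's background-corrected stain by its own mNeonGreen fluorescence, and normalize to released wild type. Include no-ligand controls. Normal GluN1/GluN2A can reach the membrane without detectable Golgi accumulation, so unchanged overlap cannot distinguish export from retention. This pattern is not reported everywhere, so confirm it locally. GluN1/GluN3A should gain Golgi signal by 30 minutes, whereas your wild type should gain only surface signal.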